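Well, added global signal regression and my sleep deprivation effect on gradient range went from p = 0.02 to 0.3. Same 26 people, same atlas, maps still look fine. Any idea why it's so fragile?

My best bet is that part of your effect lives in the global signal. Sleep deprivation increases global fluctuations, which changes the connectivity profiles that gradients are built from. Regression removes both real arousal effects and breathing or motion artefacts, so losing the effect doesn't tell you which you had. The maps can look fine throughout because regions keep their order while their spread changes.

Thresholding may amplify this, since regression changes which edges make the usual top 10%. It's also possible that little changed: with 26 paired observations, those p values imply effect sizes of about 0.49 and 0.21, each uncertain by roughly 0.4 either way.

First, calculate each person's deprived minus rested range under both pipelines and test the difference directly. Then plot the original effect against their changes in global signal amplitude and motion. If it follows amplitude, try respiratory and cardiac regressors and exclude dozing, where recordings allow. If it follows motion, censor harder and match retained frames. Finally, rerun keeping 10%, 20% and 50% of edges, aligned to a common template. Check the standard deviation of scores too, since range depends on just two parcels.

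Keep your planned pipeline as primary and report both. If the gap persists, describe the effect as dependent on the global signal.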